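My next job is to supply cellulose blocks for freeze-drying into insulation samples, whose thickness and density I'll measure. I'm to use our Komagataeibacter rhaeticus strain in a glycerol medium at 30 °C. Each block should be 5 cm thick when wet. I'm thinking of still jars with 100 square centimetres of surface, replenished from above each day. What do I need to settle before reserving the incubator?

My main concern is getting one piece. I can't count on gentle feeding for that. With K. xylinus in Hestrin-Schramm medium at 28 °C, a mere millimetre a day sends the floating pellicle under, and the result is a heap of unjoined films. In that system, mesh held at the initial liquid level gives a cohesive slab.

I'm changing species, medium and temperature, so success isn't assured, but that arrangement is my starting point. I'll get stainless steel mesh with 1 mm gaps. K. xylinus doesn't attach to the 0.18 mm size, and it clings so hard to 2 mm that more is lost in peeling.

I'll fix the mesh at the meniscus when I inoculate, leave it there, and wait for a film. Then I'll add 10 mL a day, which is 1 mm in these jars. If my strain also gains just under 1 mm daily, I'll need about two months and 7 cm of headspace.

First I'll grow one jar for two weeks, cut the pellicle and push it sideways. If no layers slip, I'll book the long run.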